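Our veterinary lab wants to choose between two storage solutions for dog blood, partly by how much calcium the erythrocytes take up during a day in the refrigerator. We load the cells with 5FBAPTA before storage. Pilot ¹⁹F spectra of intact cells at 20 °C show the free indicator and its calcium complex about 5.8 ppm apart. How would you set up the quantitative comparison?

Store the cells cold as planned, but do the NMR on lysates at 37 °C. In human erythrocytes, roughly a third of the indicator's calcium can go unseen at 20 °C, apparently in a complex with protein. Canine cells are also rich in hemoglobin, the suspected partner, so two peaks may understate their uptake too. The human estimate is tentative and may not transfer.

Begin by admitting calcium into loaded, CO-treated dog cells with an ionophore. Wash them in saline without calcium, lyse by freeze-thawing, and examine the same tube at 20 and 37 °C with full relaxation. Look for a broad resonance near 7.3 ppm that emerges on warming and exceeds that in untreated cells.

Prepare your storage samples with the same wash and lysis. From the warm spectra, calculate f = (bound + broad)/(free + bound + broad), using whatever broad area you actually find. Multiply by indicator per liter of cells, measured by standard addition of its potassium salt. Subtract the prestorage value to obtain each solution's net daily uptake.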